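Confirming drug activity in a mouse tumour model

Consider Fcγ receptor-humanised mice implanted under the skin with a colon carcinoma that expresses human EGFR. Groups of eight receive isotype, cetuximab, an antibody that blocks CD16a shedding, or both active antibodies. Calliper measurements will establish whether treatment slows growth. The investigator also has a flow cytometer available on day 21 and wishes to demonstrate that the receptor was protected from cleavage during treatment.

Most people would first dissociate the tumour, since that is where NK cells meet antibody-coated targets. Yet tumour NK cells and macrophages can display less CD16a under an effective combination. Surface abundance also depends on synthesis and internalisation, which receptor engagement and TGF-β may alter locally.

The primary sample should be blood, where cetuximab lowers NK cell CD16a and the blocker prevents the loss. Collect it into anticoagulant, lyse the red cells and stain promptly in the cold with a CD16 clone shown not to compete with the blocker. Select live CD45⁺CD3⁻NK1.1⁺ singlets, exclude myeloid cells and never define NK cells by CD16. Using a fluorescence-minus-one threshold, plot 100 × CD16a⁺ NK cells / all NK cells for each animal.

Make two comparisons in order. Cetuximab alone must fall below isotype, because rescue requires a loss. The combination must then exceed cetuximab alone. Monocytes may lose nothing and so cannot be relied on for this test.

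The contrast between tissues has been little tested across models, so estimate both differences in a pilot.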